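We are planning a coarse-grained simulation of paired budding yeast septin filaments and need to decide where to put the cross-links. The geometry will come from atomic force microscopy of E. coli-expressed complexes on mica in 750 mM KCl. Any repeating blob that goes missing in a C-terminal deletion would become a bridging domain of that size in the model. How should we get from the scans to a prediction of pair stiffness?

Topographs show how much material is present without saying what it is, and a deletion removes bound molecules along with the domain. Your stiffness prediction could therefore rest on links that are not protein.

In your imaging conditions, dots recur about every 32 nm on filaments of one yeast septin complex, and possibly others. Deleting the extension from either of two partner subunits eliminates them, yet filaments still form. On pairs they face outward, which is already awkward for a bridge. Lipid from E. coli is the best guess at their identity, with detergent and the coiled coils themselves still in contention.

First, catalogue each blob by position and by the region it requires, keeping outer dots separate from anything spanning the gap.

Second, do the test that matters most for the model. Take the same amount of a blob-bearing and a blob-free construct and extract each with chloroform and methanol. In parallel, extract a sample with a lipid spike capped at what the blobs would contain, judged from their volume and count. Develop everything on a thin-layer chromatography plate with a buffer blank and standards for phospholipid and detergent.

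Third, read the plate. If the spike is missing, improve sensitivity and repeat. If it shows and the preparations contain neither substance, treat the blobs as probably protein and bypass cleanup. If either is present, you have carry-over, and a surplus in the blob-bearing construct hints that the blobs consist of it.

Fourth, for a positive plate, try CHAPS on the immobilized complex, then remove it and image with and without added lipid. Nobody can promise that this wash works, so make sure the complex remains assembled. Blobs that disappear and are rebuilt by lipid indicate bound lipid.

Build the backbones now, and fit cross-links only to features that span the gap and that these tests support as protein.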